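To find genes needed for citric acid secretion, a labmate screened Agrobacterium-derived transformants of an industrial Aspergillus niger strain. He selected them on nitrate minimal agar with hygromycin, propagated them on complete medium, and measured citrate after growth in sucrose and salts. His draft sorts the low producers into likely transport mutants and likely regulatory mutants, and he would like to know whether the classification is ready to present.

The draft needs a category for auxotrophs. Appearing on the original minimal plate does not prove nutritional independence, because leftover Agrobacterium and untransformed mycelium might share nutrients, an idea still unconfirmed. Even rare survivors become prominent among hits, since cultures that cannot grow make little citrate.

He should isolate single spores on complete medium, verify that no bacteria remain, and compare each isolate with the parent for a week on complete, minimal and production media, using matched, washed inocula and no antibiotics. Growth confined to complete medium marks a candidate, and rescue by a defined nutrient confirms the requirement.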